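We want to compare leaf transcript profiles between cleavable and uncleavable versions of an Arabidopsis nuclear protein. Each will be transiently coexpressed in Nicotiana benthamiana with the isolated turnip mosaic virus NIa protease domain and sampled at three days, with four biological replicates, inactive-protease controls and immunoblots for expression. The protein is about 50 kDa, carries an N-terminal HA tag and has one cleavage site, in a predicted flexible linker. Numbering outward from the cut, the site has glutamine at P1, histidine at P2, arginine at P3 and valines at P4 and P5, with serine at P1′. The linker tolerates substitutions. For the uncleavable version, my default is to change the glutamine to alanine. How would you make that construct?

The site reads VVRHQ↓S from P5 to P1′. It matches the preference of turnip mosaic virus NIa for valine at P4, histidine at P2, glutamine at P1 and a small residue at P1′. Replacing glutamine with alanine removes a major recognition contact and should greatly slow cleavage at that bond.

The resulting sequence, however, is VVRHAS. It retains the P4, P2 and P1′ determinants, so the protease may still bind in the original register. With both proteins overexpressed for up to three days, even slow cleavage could produce a meaningful amount of fragment. Nuclear localisation offers no assured protection, because the substrate is made in the cytoplasm and the isolated protease is small enough to enter the nucleus.

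The adjacent valines also make a second register possible. Moving one residue towards the N terminus puts the original P5 valine at P4, arginine at P2 and histidine at P1. The new alanine then supplies a favourable small P1′ residue, giving VVRH↓A. This is an imperfect site, and cleavage there is only a risk, but the substitution improves it. Its products would be indistinguishable from the normal fragments on a gel.

The planned controls would not remove either problem. An HA blot might reveal residual cleavage, but an unstable tagged fragment could be missed while the untagged fragment still affected transcription. Inactive protease provides an uncleaved reference without making the mutant resistant. Since the linker tolerates substitutions, removing the other recognition residues costs little and takes the same single mutagenesis step.

Replacing both valines removes the P4 anchor in both registers, and replacing histidine removes both the original P2 contact and the alternative P1. Arginine and serine can stay, preserving the charge and limiting the change, while glycine and alanine keep the linker flexible.

The construct to make is therefore VVRHQS to GGRAAS, in place of the single glutamine substitution. Before sequencing the RNA, use the planned day-three HA blots to confirm that the mutant shows neither a protease-dependent fragment nor loss of full-length protein relative to the inactive-protease control.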